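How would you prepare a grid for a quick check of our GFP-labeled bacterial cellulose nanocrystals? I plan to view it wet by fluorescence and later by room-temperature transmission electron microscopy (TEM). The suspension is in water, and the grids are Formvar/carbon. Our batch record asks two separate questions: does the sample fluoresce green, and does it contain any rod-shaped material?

Viewing one grid wet and then dry does invite trouble, because evaporating water relocates loose particles and clusters them. When someone must trace a fluorescent spot to its own nanocrystal, this destroys the match, and the crystals should be deposited in about 1% gelatin.

Yours may well move too, but neither entry in your record depends on position. The fluorescence answer is complete before drying, and rods that have shifted or gathered are still rods.

Use a plain aqueous drop. Apply about 5 µL, note the fluorescence while it is wet, then blot, negatively stain as you normally would, and dry it for TEM.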